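One hydroxyl group separates tyrosine from phenylalanine, so we swap them to imitate an unphosphorylated protein. But in the tail of one bacterial kinase, the swap imitates phosphorylation, probably because that hydroxyl also holds subunits together. You would infer the wrong direction for its control of polysaccharide production.

Or take the kinase BRAF. A mutation meant to prevent it from forming pairs also loosens its grip on certain drugs, probably through linked changes of shape. When a drug response disappears, pairing gets too much credit.

In each case we count one consequence of a mutation that has two. Now try this.

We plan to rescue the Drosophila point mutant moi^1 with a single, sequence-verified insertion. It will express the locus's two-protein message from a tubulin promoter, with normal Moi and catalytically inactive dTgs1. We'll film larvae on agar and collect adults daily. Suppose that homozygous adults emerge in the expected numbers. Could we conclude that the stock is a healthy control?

Notice that one mutated molecule has two jobs, which means that both may suffer. The message stands where the hydroxyl and the pairing surface stood. Making Moi is the job we counted, and making dTgs1 is the one we took for granted. The resemblance is in the logic only, and nothing here suggests a reversal like the bacterial one. Our danger is setting normal too low, and then overlooking impairment in other animals.

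We could conclude that lethality is rescued, and no more. As it happens, moi^1 leaves only about half the usual dTgs1, perhaps by affecting the message's stability or translation. That's enough for survival, but movement and wing expansion suffer, and inactive enzyme can't fill the gap. Keep this construct for assigning phenotypes, and build your control with both genes intact. Verify dTgs1 on repeated blots, compare the films with background-matched wild type, and count bad wings before you throw any flies away.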